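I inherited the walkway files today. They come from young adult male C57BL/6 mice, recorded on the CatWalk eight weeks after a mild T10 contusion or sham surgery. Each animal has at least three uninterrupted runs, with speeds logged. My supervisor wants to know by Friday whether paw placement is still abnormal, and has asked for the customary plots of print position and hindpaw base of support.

A rushed answer would overstate precision if it counted each run as an animal, so I will average within mice first. Could the requested measures also hide the injury? That happens when shams already place their paws abnormally, as A/J mice do, and then I would turn to girdle support. But these are C57BL/6 mice, for which both requested measures are suitable. I will make the customary plots, run two-sided comparisons against the shams, and do the routine speed check. Larger print position values and a wider hindpaw stance can be read as lasting deficits.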